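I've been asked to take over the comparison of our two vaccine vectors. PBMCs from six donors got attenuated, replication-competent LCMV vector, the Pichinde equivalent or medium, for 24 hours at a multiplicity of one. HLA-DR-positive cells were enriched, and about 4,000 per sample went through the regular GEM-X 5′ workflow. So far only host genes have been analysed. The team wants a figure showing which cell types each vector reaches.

Do I need anything from the bench? Probably not. Neither virus polyadenylates its RNA, so on paper oligo-dT looks like the wrong primer. It captures both all the same, and designing replacements would cost weeks while usable reads sat on our server.

What I do need is each vector's NP, GP, L, Z and transgene coding sequences. Those go into the human reference as annotated genes, and all eighteen samples get realigned.

I'll flag every cell in which a vector gene appears, then plot flagged cells over total cells per donor and type. Around a third of monocytes would be unsurprising, with substantial signal in dendritic cells and about one percent or less in lymphocytes. Rare dendritic subsets may amount to only dozens of cells, so I'll print the denominators. A second panel will show depth-normalized NP in flagged cells, as load may not track frequency.

Before trusting either panel, I want empty mocks and little signal in exposed T cells and cell-free droplets. Appreciable background means a higher threshold. My legend should say that some infections may go undetected and that RNA alone doesn't demonstrate productive infection.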